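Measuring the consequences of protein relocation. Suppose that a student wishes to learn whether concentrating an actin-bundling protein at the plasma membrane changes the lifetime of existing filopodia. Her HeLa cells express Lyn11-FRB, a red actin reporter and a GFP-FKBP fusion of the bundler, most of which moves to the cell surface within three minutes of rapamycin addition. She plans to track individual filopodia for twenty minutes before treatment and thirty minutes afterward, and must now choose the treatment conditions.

The standard treatment is rapamycin alone, whose weakness is that a fusion left in the cytoplasm can be mistaken for one that is inactive at the membrane. DAAM1 in HeLa cells is left behind in this way, and needs latrunculin A to dismantle the actin network that limits its movement. This bundler, however, reaches the surface within three minutes, so its association with actin is no reason to alter the procedure. The student should add 1 µM rapamycin alone and compare filopodial lifetimes with those in vehicle-treated cells.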